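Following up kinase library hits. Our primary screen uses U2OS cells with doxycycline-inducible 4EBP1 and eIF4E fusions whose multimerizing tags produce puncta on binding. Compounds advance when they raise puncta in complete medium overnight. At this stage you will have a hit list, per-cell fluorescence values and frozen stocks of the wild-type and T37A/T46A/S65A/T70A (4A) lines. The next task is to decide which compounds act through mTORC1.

1. **Keep hits that also raise puncta in 4A.** This mutant still responds to mTORC1 inhibition across expression levels, so using it as a counter-screen can discard real inhibitors.
2. **Make the always-on line by changing all 4EBP1 serines and threonines to alanine.** Additional regulated sites probably explain the 4A response. They are unmapped, so a single guess such as S83A is unreliable. Replacing RAIP (residues 13–16) with alanines also works, but is less well characterized.
3. **Make a Y54A/L59A always-off line.** It reveals binding-independent aggregation that a saturated line would hide. Aspartates at the four major sites leave a mild response at high expression.
4. **Make a line that retains the four major sites but loses the other serines and threonines.** Wild-type behavior shows that extensive mutation does not itself cause clusters.
5. **Give every line vehicle or 50 nM Torin1 for about 12 hours.** The half-time in U2OS is around two hours, so early images understate the response. Confirm dose and timing with wild type.
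6. **Titrate doxycycline and compare matched fluorescence bins,** because abundance affects clustering. Score the percentage of cells with more than ten puncta, adjusting for background, in about 50 cells in each of three replicates. Expect roughly 70–90% of inhibited wild-type cells to be positive.
7. **Accept the always-on line only if it scores equally high with and without Torin1.** Measure the 4A response alongside it. This advice rests on one cytosolic design in two cell lines, and other labs report mixed results.
8. **Run hits through the validated lines, then blot endogenous phospho-S6K and phospho-4EBP1.** Classify by the blots, since phosphatases also influence puncta. Do not reject a hit for slow washout, as most punctate cells stay punctate for hours even after amino acid refeeding.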